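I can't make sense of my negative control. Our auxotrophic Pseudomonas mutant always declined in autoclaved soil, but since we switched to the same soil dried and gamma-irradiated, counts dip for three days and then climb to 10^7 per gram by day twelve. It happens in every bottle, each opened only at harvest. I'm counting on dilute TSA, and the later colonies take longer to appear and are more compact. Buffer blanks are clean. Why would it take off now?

My best bet is that the late colonies are a soil organism that survived irradiation. Dry soil protects cells and spores from radiation, and resistant organisms such as Deinococcus can survive even 50 kGy. A different colony type in every unopened bottle fits your mutant declining while survivors multiply after rewetting.

Patch about twenty late colonies, alongside your stock, onto King's B and minimal medium with and without the required supplement, plus selective plates if the strain is marked. Gram stain a few, and sequence 16S if unclear. Also incubate uninoculated, rewetted soil for two weeks, since buffer blanks don't test the soil. Plate it at intervals and keep the plates at least a week for slow growers. Similar growth there confirms that the soil is the source.

If so, autoclave the moist soil in its bottles within a few days of inoculation, treating all bottles alike, and repeat the incubation check. If you need to avoid heat, moisten the soil for several days to wake survivors, then irradiate at about 50 kGy and check it before use. Either way, plate uninoculated bottles at every harvest.

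If the colonies are your strain and still auxotrophic, it is probably feeding on nutrients released from killed biomass, with the compact colonies reflecting stress or adaptation. Test for growth in filter-sterilized soil extract, then leach the soil aseptically or return to autoclaved soil. If they are your strain but grow without the supplement, suspect revertants in the shared inoculum and restart from a verified colony, ideally of a deletion mutant.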